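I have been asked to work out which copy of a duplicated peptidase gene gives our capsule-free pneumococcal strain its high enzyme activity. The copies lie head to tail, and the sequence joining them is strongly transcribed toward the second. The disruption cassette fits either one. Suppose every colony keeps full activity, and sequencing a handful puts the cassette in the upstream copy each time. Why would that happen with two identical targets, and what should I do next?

I should map every clone, confirm that it still has the duplication, and treat the downstream copy as untested.

This pattern is known at pneumococcal patA. A cassette that fits both copies can be recovered only in the first, and the phenotype persists because the new sequence ahead of the second raises its expression. That explains the surviving phenotype there, but the cause of the lopsided recovery is unknown. Recombination might prefer one copy, or insertions in the other might stop colonies from forming. I therefore cannot read a missing mutant as evidence that the copy is essential.

I want roughly twelve clones from several separate transformations. To try to favor single insertions, I will dilute the donor DNA through six 1:10 steps, transform 10 μl from each, and take colonies from the most dilute sample that yields any. Each clone gets copy-specific and junction PCRs beside the parent. Any with two insertions or no junction are out.

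If the downstream knockout is still missing, my first attempt will be to move one homology arm into the unique sequence beyond that copy. This is not an established solution, and a toxic insertion would defeat it.

My fallback works whatever causes the skew. I will compare plasmids in which GFP has no promoter, the native promoter, or the junction plus the native promoter. I will grow three cultures of each to an OD660 of 0.5, pellet 1 ml, resuspend in 200 μl of PBS, and measure fluorescence. I must follow growth too, since the junction plasmid can slow it. Extra signal from the junction would point to the downstream copy without showing that it is required.

If I get both knockouts, I will assay independent clones of each. Until then, full activity lets me conclude only that the upstream copy is unnecessary.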